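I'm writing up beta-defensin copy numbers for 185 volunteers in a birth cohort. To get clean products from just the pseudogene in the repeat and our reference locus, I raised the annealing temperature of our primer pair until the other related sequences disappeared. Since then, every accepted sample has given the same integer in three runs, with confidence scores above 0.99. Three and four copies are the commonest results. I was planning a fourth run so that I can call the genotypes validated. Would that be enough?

What catches my eye is that your only target is a pseudogene, amplified under stringent annealing. Pseudogenes collect uncatalogued variants, and conditions that reject related sequences can also reject a true repeat with a mismatch under a primer. A four-copy volunteer would then score three with high confidence, and a fourth run would miss that copy again.

Spend the DNA on new sites instead. Bring the total to about three paralog ratio tests with non-overlapping primers and different reference loci, preferably targeting functional genes. Include the highest-scoring samples. List the signed differences for each volunteer, and look for people who are consistently one lower in the original assay. Do not average those results. Clone and sequence a product spanning the original primer sites, then check that variant clones fail at your annealing temperature while normal clones amplify.

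Calls on which the independent assays agree can be described as confirmed. Until then, report them as assay-specific estimates, such as "3 detected, 4 not excluded". Most are probably right, but your scores cannot tell you which ones, so leave every integer unchanged unless you have evidence to revise it.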